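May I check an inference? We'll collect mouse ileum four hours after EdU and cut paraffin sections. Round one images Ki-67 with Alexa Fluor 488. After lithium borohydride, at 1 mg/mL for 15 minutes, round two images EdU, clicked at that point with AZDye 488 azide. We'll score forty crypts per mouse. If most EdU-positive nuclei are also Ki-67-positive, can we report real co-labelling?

Two nuclear signals recorded successively in one colour raise the question of whether you're seeing the same thing twice, since some labels weather the chemistry intended to remove them. Clicked AZDye 488 is one. It stays bright through repeated borohydride, making EdU nuclei falsely positive for whatever follows in green.

For that to happen, the resistant dye has to be there when the antibody is imaged. Your Ki-67 picture is taken before any azide touches the section. The dye you need to remove is antibody-bound Alexa Fluor 488, which bleaches well under your conditions, and that treatment doesn't noticeably affect the subsequent click.

So yes, that result would mean that most labelled cells contained detectable Ki-67 at collection. Run the rounds in your stated order and report the double-positive fraction.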